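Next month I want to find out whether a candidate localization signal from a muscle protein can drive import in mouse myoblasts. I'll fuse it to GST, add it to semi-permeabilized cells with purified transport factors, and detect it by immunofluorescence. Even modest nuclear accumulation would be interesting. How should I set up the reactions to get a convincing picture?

Modest accumulation could be lost in cytoplasmic background, and my habit of banning detergent would throw away a way to reduce it. In HeLa cells with immunostained GST-NES-NLS, 0.01% Triton X-100 in the transport mix lowers that background while nuclei still take up cargo and exclude antibodies. My cells and cargo both differ, so I need a pilot before relying on it.

I'll run three mixes together: no blocker, 1% BSA (10 mg/mL), and 0.01% Triton. At identical exposures, I want the cytoplasm to fade while the nuclei keep their signal.

After the full incubation, I'll stain spare coverslips for PARP, leaving detergent out of the staining. Nuclei given 0.01% Triton should be blank, and a control given 0.25% should light up. That only covers antibody-sized molecules, so I'll also offer unfixed cells a fluorescent dextran the size of my cargo. If it enters only with Triton, I'll reduce the dose or take BSA.

If the plain mix is already clean, or Triton doesn't help, I'll stay detergent-free. If Triton helps and the barrier holds, it goes into every reaction.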